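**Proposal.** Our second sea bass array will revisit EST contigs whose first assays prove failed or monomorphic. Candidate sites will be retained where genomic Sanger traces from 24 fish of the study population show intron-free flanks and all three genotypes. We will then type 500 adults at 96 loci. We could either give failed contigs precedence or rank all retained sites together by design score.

**Review.** Hidden introns would ordinarily be the first concern, but the genomic traces exclude them.

The plan does return to sources that have already supplied a wrong prediction, which is risky whenever the next prediction relies on the same data. With transcript evidence alone, failed contigs repay a retry about 1.5 times as well as monomorphic ones, probably because deceptive reads span several sites.

Here, however, nothing still relies on those reads. Seeing all three genotypes establishes independently that each retained site varies in this population, whatever its neighbour does. Sorting by history would only displace some better designs. Take the second option, and fill the 96 places from a single list ordered by design score.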